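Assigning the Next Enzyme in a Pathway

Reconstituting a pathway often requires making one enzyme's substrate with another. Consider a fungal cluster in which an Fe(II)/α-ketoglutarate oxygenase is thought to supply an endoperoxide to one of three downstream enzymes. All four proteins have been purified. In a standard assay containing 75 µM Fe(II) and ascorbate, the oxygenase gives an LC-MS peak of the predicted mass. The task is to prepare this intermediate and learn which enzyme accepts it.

Most workers would scale up that assay and feed its product to each candidate. However, unbound Fe(II) can rearrange an endoperoxide without changing its mass, so the correct downstream enzyme might receive the wrong substrate and appear inactive. First make the intermediate with no added iron, using oxygenase purified without chelators so that it keeps its metal. Run a 100 µM FeSO₄ reaction alongside. If iron substitutes an equal-mass peak at another retention time, feed the unsupplemented product. Evidence for this artifact is sparse, so check whether Fe(II) and ascorbate alone cause the conversion.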